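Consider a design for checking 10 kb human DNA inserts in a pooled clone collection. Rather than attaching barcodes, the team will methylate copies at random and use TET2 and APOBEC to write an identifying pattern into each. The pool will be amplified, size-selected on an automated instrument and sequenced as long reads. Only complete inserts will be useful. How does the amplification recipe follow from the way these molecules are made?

Copying with 1:1 dCTP and 5-methyl-dCTP methylates roughly half the cytosines. TET2 protects those, and APOBEC turns the others into uracil. Protected positions therefore read as C and the rest as T.

It follows that the polymerase must read uracil, and that the nested primers need sites largely unchanged on one strand. It also follows that either cytosine or methylcytosine can carry the pattern forward, since both pair with G.

Pairing alone would suggest that standard dNTPs suffice. However, converted templates of about 10 kb amplify poorly or not at all with them, and efficiently with 5-methyl-dCTP. This part is observed and has no known explanation. Include the nucleotide again after conversion, with a polymerase that accepts it.

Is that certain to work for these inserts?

No. It was seen in passing at one human region, and a better-tuned ordinary PCR might do as well. Amplify one converted pool both ways, trying 1:1 first and matching total cytosine nucleotide, magnesium and cycling. Compare full-length gel bands before size selection, and retain the additive only if it yields more.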